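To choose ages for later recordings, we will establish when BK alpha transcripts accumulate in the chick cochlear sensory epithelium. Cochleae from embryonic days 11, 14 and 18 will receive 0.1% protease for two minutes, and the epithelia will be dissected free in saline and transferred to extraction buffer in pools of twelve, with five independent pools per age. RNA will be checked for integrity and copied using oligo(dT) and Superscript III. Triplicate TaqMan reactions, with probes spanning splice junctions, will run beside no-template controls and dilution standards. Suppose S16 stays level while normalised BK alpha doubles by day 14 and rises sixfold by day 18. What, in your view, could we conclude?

From the cell's side, the experience is two minutes of protease, separation from its neighbours and a wait in saline until lysis stops transcription. That can induce stress genes, but a severalfold change in a channel transcript would probably take hours. Put each epithelium into extraction buffer as it comes free, so that the first does not wait for the twelfth.

While in saline, it also meets RNA from torn neighbouring tissue. To create your result, that RNA would have to rival the epithelium's own BK message and increase with age. It is diluted, exposed to RNases and mostly left behind on transfer, so this is unlikely. Genomic DNA does accompany the cells, but junction-spanning probes should not report it.

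You could conclude that BK alpha mRNA accumulates in the epithelium relative to S16, doubling between days 11 and 14 and rising a further threefold by day 18. This is an average over hair cells and supporting cells, and it does not establish when working channels reach the membrane. Days 14 and 18 are sensible ages for recording across the larger rise, with day 11 as the early baseline.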